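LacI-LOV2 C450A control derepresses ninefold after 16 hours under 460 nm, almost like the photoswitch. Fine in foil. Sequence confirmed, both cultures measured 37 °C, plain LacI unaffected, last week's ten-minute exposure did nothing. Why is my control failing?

Your C450A is probably still sensing light. The mutation protects against brief exposure, but hours of even modest blue light can switch it strongly. It can't form the cysteine adduct, so the likely route is flavin photoreduction to a semiquinone that also triggers the switch. That route is inefficient, which fits ten minutes doing nothing. Alternatively, the flavin is making singlet oxygen that damages the attached LacI.

To distinguish them, illuminate, block translation, and follow operator binding in dark, aerated lysate by gel shift. Recovery suggests photoreduction, while lasting loss suggests damage.

Less light helps either way. Try a tenth of the intensity, or five seconds per minute, with foil controls. Wild-type AsLOV2 stays active for about a minute, so pulsing may favor it, but C450A's threshold is unknown, so test the full 16 hours. If no dose separates them, use plain LacI as your light control.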